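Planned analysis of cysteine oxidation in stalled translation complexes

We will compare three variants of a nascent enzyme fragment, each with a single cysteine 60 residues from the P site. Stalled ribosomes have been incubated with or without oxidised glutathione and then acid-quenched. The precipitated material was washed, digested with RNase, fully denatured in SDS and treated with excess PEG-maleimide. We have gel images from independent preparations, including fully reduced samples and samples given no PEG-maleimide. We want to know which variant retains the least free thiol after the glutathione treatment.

The natural first move is to compare shifted fractions and take less labelling to mean less free thiol, and that is the analysis we will use. Direct comparison becomes misleading when chains are labelled on intact ribosomes to judge compaction. There, even exposed cysteines reach a plateau that depends on the construct, so each chain needs a positional scan read against its own plateau. Our chains were released and unfolded before they met the reagent. Their labelling reports the chemical state of the cysteine, and no scan is needed.

1. We will identify the unshifted band from the lanes without PEG-maleimide, and use only exposures in which neither band saturates the detector.

2. We will inspect the fully reduced samples as the routine check that the reagent worked. A batch with poor labelling will be repeated with fresh reagent, taking care to remove any thiol reductant, which would consume maleimide.

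3. For each lane, we will subtract local background and calculate f = shifted/(shifted + unshifted). This value estimates the share of chains whose cysteine remained free.

4. The primary comparison will be f among the three glutathione-treated variants. The samples incubated without glutathione will be shown alongside, so that oxidation during handling is visible.

5. Each independent preparation will count as one replicate, with repeated lanes averaged first. We will report individual values, means and confidence intervals for the differences between variants.

6. The variant with the lowest f will be identified as retaining the least free thiol. If the differences are small relative to the variation between preparations, the order will be left unresolved.

The conclusions will concern loss of free thiol only. An unshifted band does not reveal which oxidation product formed, and labelling after denaturation does not measure how the chain was packed in the tunnel.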